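A fly geneticist would naturally assume that when two targets of the gene regulator Yorkie fall together, Yorkie has been inhibited. Yet I read that overactive TOR growth signalling lowers both DIAP1 protein and bantam microRNA activity without detectably reducing Yorkie's transcriptional activity. Both oppose cell death, so possibly a death-promoting response pulls them down together.

What I take from this is that readouts have inputs of their own, and their agreement means little if a treatment can reach them all by another route.

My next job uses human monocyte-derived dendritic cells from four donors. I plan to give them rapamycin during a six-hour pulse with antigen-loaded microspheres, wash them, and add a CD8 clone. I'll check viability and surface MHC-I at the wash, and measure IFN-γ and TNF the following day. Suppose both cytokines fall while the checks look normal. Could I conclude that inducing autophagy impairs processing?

I too would be trusting two indirect witnesses exposed to one sweeping treatment. Processing is my Yorkie, and the cytokines are my DIAP1 and bantam. Anything that damps T-cell activation would lower both, and I would report a processing defect that might not exist.

The fly work shares only the logic, but B-cell lines give me a specific reason for suspicion. There, rapamycin can reduce IFN-γ after washout, even with minimal peptide and seemingly intact viability, uptake and MHC-I. The mechanism is unsettled, and my cells may differ.

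So I couldn't draw that conclusion. I'll plan for a decrease and add minimal peptide, which skips processing, at every dose and with vehicle, matching its subsaturating response to the microspheres'. I'll test the difference between the two log drug-to-vehicle ratios, and invoke processing only if there is a gap that uptake of labelled microspheres can't explain.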